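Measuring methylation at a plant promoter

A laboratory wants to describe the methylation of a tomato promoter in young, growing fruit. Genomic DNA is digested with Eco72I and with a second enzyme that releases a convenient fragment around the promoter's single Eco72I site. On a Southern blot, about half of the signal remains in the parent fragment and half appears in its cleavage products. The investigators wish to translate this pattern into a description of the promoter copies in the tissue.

The pattern suggests that half the copies are methylated and half are unmethylated. Yet it could also arise if every copy were methylated on one strand. Eco72I cuts hemimethylated sites partially, in either orientation. For short duplexes given 1.8 units per pmol for 16 hours at 37 °C, cleavage is very roughly half. This estimate has a narrow basis and must be recalibrated for genomic DNA.

Prepare four synthetic duplexes with the promoter's flanking sequence: unmethylated, top-methylated, bottom-methylated and fully methylated. Label them and digest each in a matching genomic DNA background, keeping units per site comparable. Require complete cleavage of the first and almost none of the last. The other two give h, the hemimethylated fraction cut. Use a native gel, since the blot scores double-strand breaks.

For unmethylated and hemimethylated fractions N and H, cleavage is approximately C = N + hH. Thus N + H lies between C and C/h, capped at one. When C and h are both 0.5, anywhere from none to half of the copies may be fully methylated, and the report should give that range.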